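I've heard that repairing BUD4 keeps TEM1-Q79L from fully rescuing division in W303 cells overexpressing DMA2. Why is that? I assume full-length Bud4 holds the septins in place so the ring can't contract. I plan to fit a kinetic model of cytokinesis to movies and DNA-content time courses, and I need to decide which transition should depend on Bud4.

The effect is real, but trapped septins don't explain it. Most repaired cells carrying TEM1-Q79L clear their septins and constrict the ring, and they proliferate. What differs is division by cytometry, which recovers fully only with the native truncation. Bud4's C-terminus may hinder something after constriction, though that is only a possible explanation, and it could mean either blocked division or slow separation.

Fit each allele using its own data. Repaired-strain movies combined with truncated-strain histograms would give you a model of complete rescue that misdescribes the cells you filmed. Confirm the allele, then run a G1 release on the filmed strain beside wild-type and DMA2-only controls that share it. Measure the return of 1C cells, and digest the walls in parallel samples, because attached cells register as single events.

Put the allele-dependent term after constriction, without assigning it a molecular mechanism. If digestion resolves the joined cells into 1C cells, model it as delayed separation. If they remain joined, model it as unfinished division.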